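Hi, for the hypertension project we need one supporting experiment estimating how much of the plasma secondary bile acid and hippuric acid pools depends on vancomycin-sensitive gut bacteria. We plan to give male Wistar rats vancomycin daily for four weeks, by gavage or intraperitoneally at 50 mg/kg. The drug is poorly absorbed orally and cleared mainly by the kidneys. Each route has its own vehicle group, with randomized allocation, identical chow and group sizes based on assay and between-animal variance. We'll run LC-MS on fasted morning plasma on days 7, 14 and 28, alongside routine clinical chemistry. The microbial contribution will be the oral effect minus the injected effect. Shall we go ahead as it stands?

I want the fraction of each plasma pool that depends on vancomycin-sensitive bacteria. Chow and fasting are matched, which limits dietary variation in hippurate precursors, and separate vehicle groups cover the handling differences between routes. Four weeks should be ample for the pools to respond, and three sampling days will show whether they settle.

The subtraction needs more thought. It works only if the injected arm reproduces the nonmicrobial effects of the oral arm while sparing the gut bacteria. But oral vancomycin is barely absorbed, so those rats get high gut exposure and very little systemic exposure. Intraperitoneal vancomycin reaches the circulation and kidneys in quantity. I would be subtracting the effects of an exposure that the oral animals essentially never had.

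Could that term be harmlessly close to zero? Possibly, since 50 mg/kg is, as I recall, below the doses usually used to produce overt kidney injury in rats. However, dosing lasts four weeks, vancomycin accumulates in proximal tubules, and hippurate is cleared largely by proximal tubular secretion. Modest impairment could raise plasma hippurate in the injected group, and subtracting that rise from the oral fall would exaggerate the microbial contribution. Routine chemistry would not rule this out, because creatinine and urea are insensitive to mild tubular dysfunction. Conversely, any injected drug reaching the gut through bile could lower the microbial metabolites, making me subtract part of the real effect.

Adding kidney markers might explain such a bias, but it would not make the subtraction valid. If injection does nothing, the correction adds only variance, and if it does something, the correction is probably wrong. Poor absorption already makes direct systemic effects in the oral group unlikely.

I would not go ahead as it stands. I would drop both intraperitoneal groups and estimate each pool's change from oral vancomycin versus gavaged vehicle, reporting it as the net effect of disrupting vancomycin-sensitive bacteria, including any compensation by the surviving community.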